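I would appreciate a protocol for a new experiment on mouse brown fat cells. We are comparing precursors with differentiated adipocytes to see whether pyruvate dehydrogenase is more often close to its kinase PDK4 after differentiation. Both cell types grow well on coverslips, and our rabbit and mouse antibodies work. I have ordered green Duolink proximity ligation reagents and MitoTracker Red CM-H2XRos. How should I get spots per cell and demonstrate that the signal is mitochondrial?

The main decision is to keep MitoTracker off every coverslip you count. Loading it before fixation can reduce the spots detected. Uptake depends on membrane potential, which may change with differentiation, so staining everything alike could still distort your comparison.

1. In each independent experiment, seed parallel counting and localization sets for both stages.
2. Add dye-free negative controls, including primary antibody omission and, ideally, cells lacking one target.
3. Load only the localization set, while alive, with 500 nM MitoTracker for 30 minutes.
4. Fix both sets in 4% paraformaldehyde and permeabilize with 0.1% Triton X-100. Carry them together through blocking, overnight primaries, PLUS and MINUS probes, ligation and amplification, then mount with DAPI.
5. Image the counting set as whole-cell z-stacks and make maximum projections. Apply one threshold chosen from the negative controls, and divide total spots by nuclei.
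6. Overlay spots on mitochondria in single planes of the stained set, because projections can create false overlap. Expect fewer spots here, and exclude these cells from your counts.
7. Measure mitochondrial content, since differentiated brown fat cells gain mitochondria. Use volume per cell in the stained set or, preferably if potential differs, area by immunofluorescence on additional coverslips. If content changes, also report mean dye-free spots per cell divided by mean content per cell.

The evidence for this interference is limited. It gives no size or mechanism, and does not establish a problem with lower doses, other dyes or other detection reagents. If you later need both readouts from one cell, first image stained and unstained coverslips identically at both stages, never comparing a plane with a projection. Calculate fractional loss as 1 − (stained spots per cell ÷ unstained spots per cell). Combine the readouts only if the loss is similar at both stages and small relative to your effect. A TOMM20 antibody counterstain is an alternative that needs the same test.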